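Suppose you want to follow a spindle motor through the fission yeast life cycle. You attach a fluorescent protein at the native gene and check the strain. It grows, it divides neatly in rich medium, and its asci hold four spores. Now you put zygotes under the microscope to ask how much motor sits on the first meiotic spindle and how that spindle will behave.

You should predict a partial mutant. Mitosis can tolerate a fusion that meiosis I cannot, and faulty spindles still deliver spores. With Pkl1-3×GFP, expect no protrusions in rich-medium mitosis, but a short spindle lingering in meiotic metaphase, then anaphase protrusions in practically every zygote. Other tags may be milder, and few have been examined.

So film tagged and untagged cells through breakdown in three settings: rich-medium mitosis, mating-medium mitosis and meiosis I. Compare assembly, metaphase and anaphase individually, counting the mutant's characteristic defects. Measure your motor only in phases where the strains agree.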